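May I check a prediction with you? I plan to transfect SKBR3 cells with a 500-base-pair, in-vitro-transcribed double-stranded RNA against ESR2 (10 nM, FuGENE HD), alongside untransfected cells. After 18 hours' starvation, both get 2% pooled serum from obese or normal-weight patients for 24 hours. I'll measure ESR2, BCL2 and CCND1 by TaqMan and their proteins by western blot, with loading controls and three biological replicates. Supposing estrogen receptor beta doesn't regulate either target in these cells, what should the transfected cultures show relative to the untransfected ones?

Let's start with what we are measuring. TaqMan reports how much transcript survives relative to a reference, and the western reports the balance of protein synthesis and decay. If ERβ regulates neither target, we would see unchanged BCL2 and CCND1 only if the RNA did nothing except silence ESR2.

We might first suspect the delivery, since the untransfected cells never see FuGENE. Reagent alone can shift expression, but usually modestly, and probably too little to mimic a convincing knockdown.

The RNA's length matters far more. Mammalian cells treat a 500-base-pair duplex as a sign of viral infection, and 10 nM is roughly 3 µg/mL, a substantial dose. It activates PKR, which stalls translation, and OAS/RNase L, which degrades RNA. RIG-I and MDA5 also induce interferon, helped by any 5′ triphosphates left from transcription. SKBR3 would need to be defective in several of these pathways for us to escape the response.

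Now let's remove ERβ from the picture entirely. Cyclin D1 protein turns over in roughly half an hour, so it still drops when translation stalls. BCL2 is more stable, but may decline over our 42 hours as cells become stressed and die. Long-lived actin or GAPDH protein can look normal throughout, while degradation of reference transcripts distorts the TaqMan ratios.

So we should expect the transfected cultures to differ even without any regulation by ERβ. Most likely we will see fewer viable cells, lower cyclin D1, and reduced or erratic BCL2 and target mRNAs in both sera, possibly blunting any obese-serum effect. ESR2 may fall too, without proving specific silencing. We should switch to two independent, roughly 21-nucleotide ESR2 siRNAs and compare them with a non-targeting siRNA. To confirm the artefact, we could transfect an unrelated 500-base-pair duplex, which should reproduce the changes and raise IFIT1 or phospho-eIF2α.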